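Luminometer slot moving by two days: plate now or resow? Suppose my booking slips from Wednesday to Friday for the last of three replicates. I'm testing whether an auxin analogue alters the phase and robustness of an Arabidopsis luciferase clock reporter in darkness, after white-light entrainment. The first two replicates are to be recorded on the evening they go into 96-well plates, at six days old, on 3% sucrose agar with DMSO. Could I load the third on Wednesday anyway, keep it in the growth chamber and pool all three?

Resow. Under these conditions, one to three additional light/dark cycles in the wells progressively damp Arabidopsis rhythms and make them less precise once recording starts in darkness. Each cycle also pushes phase back by around an hour. Your third replicate would be weaker and about two hours late before the auxin analogue had any say, and pooling would mix that into your estimates.

Holding the seedlings on growth plates until Friday leaves them eight days old. Whether age or the wells cause the decline is unsettled, so match both across replicates.

Grow the new batch on growth plates at 22°C in 12 h light/12 h dark, under 100 μmol m^-2 s^-1 white light. When you analyse all three runs by FFT-NLLS, set relative amplitude error to 1 for any seedling that won't fit, since discarding those makes rhythms look stronger than they are. Show that mean, the fitted-only mean and the percentage that failed.

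Time the sowing so the seedlings are six days old on the day of your next firm slot, load treated and control wells that afternoon, and record from dusk in darkness at 21°C.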